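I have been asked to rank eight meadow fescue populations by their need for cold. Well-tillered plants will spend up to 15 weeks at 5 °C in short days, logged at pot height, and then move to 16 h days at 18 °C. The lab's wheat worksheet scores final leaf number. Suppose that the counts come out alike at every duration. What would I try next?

Anyone would first ask whether the room was cold enough, but the loggers will answer that.

What concerns me is that I would be judging flowering through a marker whose credentials come from a different plant. If the marker and the trait come apart, stronger treatment may just give me another flat line.

Timothy shows that this can happen in a forage grass. Its leaf number often holds steady even when cold is essential for heading, possibly because unflowered shoots stall or growth goes to side tillers. I can only suspect the same of fescue, but if it holds, I would rank demanding populations as needing no cold.

So I will enter flat counts as "undetermined" and validate them against heading before I extend the chilling. I will keep the pots for about 100 days, noting heading dates and every plant that fails to head. I will also sort tillers into vegetative, elongating and generative, opening any doubtful tips. If heading improves with cold while counts stay level, the worksheet is unsuitable and I will rank by heading. The ranking will specify 16 h, since northern timothy can need cold at that daylength and do without it at 20 h.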